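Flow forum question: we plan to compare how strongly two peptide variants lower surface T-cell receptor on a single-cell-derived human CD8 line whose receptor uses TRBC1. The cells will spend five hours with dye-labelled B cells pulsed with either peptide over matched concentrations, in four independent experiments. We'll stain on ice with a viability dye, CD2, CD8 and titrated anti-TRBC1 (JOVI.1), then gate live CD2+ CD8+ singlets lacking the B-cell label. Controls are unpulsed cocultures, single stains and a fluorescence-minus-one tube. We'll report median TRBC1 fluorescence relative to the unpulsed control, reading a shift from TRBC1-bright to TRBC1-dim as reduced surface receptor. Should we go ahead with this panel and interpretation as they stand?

We need a fall in JOVI.1 staining to mean less receptor on the same kind of cell, so let's see what else could produce one. In a polyclonal population, a changing balance of TRBC1 and TRBC2 cells could move the median. Our line comes from one cell and uses TRBC1, so that explanation drops out.

Could the receptor still be there but hidden? JOVI.1 recognises the beta constant region, away from the peptide-binding surface, and both peptides engage the same receptor. An anti-CD3 or second anti-TCR antibody might interfere with binding, but our panel contains neither. Staining on ice limits internalisation caused by the antibody itself, and titration makes limiting reagent an unlikely problem.

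Next we ask whether the gates could lose the strongest responders. CD8 can fall with activation, but ordinarily remains clearly positive, and CD2 lets us identify the cells without relying on the receptor we are measuring. Responding T cells can also remain attached to B cells or acquire some labelled membrane. This is the most plausible source of bias, because it could flatten the response to the stronger peptide. However, transferred dye generally leaves a T cell far dimmer than a labelled B cell, so an ordinary gate between the two populations retains it. Routine resuspension and washing break up many conjugates, and receptor loss persists after cells detach, so after five hours our singlets should include the responders.

Finally, unpulsed cocultures account for the effects of incubation and B-cell contact, while matched concentration series in four experiments support the comparison. The peptides may load onto HLA differently, but that is part of their potency at a given pulsing concentration, and we are making no claim about receptor affinity or the mechanism of loss.

We can go ahead with the panel and interpretation as they stand. The risk that a bright-to-dim shift reflects something other than reduced surface receptor is small.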